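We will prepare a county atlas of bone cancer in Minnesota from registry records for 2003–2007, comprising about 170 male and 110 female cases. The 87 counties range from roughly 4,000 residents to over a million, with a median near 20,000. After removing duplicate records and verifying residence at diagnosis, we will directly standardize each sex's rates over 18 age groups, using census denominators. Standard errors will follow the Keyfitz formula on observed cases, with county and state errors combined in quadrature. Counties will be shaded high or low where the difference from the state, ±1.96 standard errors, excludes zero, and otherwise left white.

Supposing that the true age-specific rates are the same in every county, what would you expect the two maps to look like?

The Keyfitz standard error is roughly the rate divided by the square root of the observed count, and its age-specific form gives zero when there are no cases. An empty county's comparison then carries only the state's error, about 8% of the state rate for males and 10% for females. Its rate lies 100% below the state's, roughly ten or more standard errors away, so it is always shaded low.

Such counties will be common. With about five million Minnesotans, a county of 20,000 expects roughly 0.7 male and 0.4 female cases, giving about a 50% and 65% chance of none. Conversely, a small county with one or two cases gets a very wide interval and is rarely shaded high.

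Despite identical risks, expect roughly half the counties to be shaded low on the male map and somewhat more on the female map, mostly rural, with few or none high. This apparent rural protection is an artefact. Use exact Poisson comparisons of observed with expected counts, or pool or smooth the rates.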